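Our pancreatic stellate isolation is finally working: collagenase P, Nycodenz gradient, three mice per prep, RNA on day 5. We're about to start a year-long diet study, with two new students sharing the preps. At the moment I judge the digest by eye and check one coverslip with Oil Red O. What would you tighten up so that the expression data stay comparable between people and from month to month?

I'd tighten the culture conditions and the allocation of preps first. Day 5 cells are partway through activation, so small differences in timing, density or serum can rival a diet effect.

1. Balance the design. Each student should process every diet group, ideally control and diet side by side, blinded and in random order. Each three-mouse pool is one replicate, so draw separate pools from separate cages.

2. Reserve a year's serum and collagenase P from single lots. Test any replacement alongside the old lot.

3. Standardise the digest. Fix enzyme concentration, volume per tissue weight, shaking and trituration, and photograph the correct endpoint, with an allowed time window. Make Nycodenz by weight and check its density.

4. Fix the culture schedule. Seed the same number of viable cells per area, change medium on the same days, and lyse in the well at 120 hours, give or take two. Keep cull time and feeding state constant.

5. Put numbers on purity. Score at least 200 cells for Oil Red O at 24 hours, before droplets decline, and record yield and viability. Agree on cutoffs beforehand, perhaps 85% for purity and viability. Diet may alter droplets and buoyancy, so track failures by group. Mesothelial cells from the pancreatic surface can co-purify and go unnoticed with Oil Red O, so also count a day 5 coverslip stained for SCA1 (stellate cells) and GPM6A (mesothelium).

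6. Check contamination by qPCR. Amy2, Ptprc, Pecam1 and Krt19 cover acinar, immune, endothelial and ductal cells, which matters because lipid-laden macrophages also take up Oil Red O. Mesothelium also expresses Krt19, so identify it with Msln and Upk1b, read against the fibroblast gene Dpt. Track activation with Acta2.

7. Batch the measurements. Store lysates at minus 80, extract in balanced sets, and use two or three validated reference genes, with one pooled calibrator on every plate. Include operator and prep date in the analysis.

Before starting, have both students process halves of the same minced tissue two or three times, to see whether their differences are small beside your expected effect. The mesothelial share is hard to predict, so measure it in these runs. If it's appreciable, sort retinoid-positive, SCA1-positive cells lacking F4/80, CD45 and CD31 throughout the study, checking that sorting doesn't raise Acta2. If yield allows, also freeze a day 0 lysate from every prep, because five days on plastic may erase what the diet did.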